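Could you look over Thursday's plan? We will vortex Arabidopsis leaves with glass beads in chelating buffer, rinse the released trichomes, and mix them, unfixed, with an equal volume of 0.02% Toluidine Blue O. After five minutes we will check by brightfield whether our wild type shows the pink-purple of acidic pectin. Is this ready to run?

You are sending a reagent into whole cells, and anything it fails to reach will look absent. A peptide released by bacteria can similarly escape an acid-based assay, probably because it is wrapped in membrane vesicles.

That error requires a covering sound enough to delay the reagent. Gently stirred trichomes probably have one, since most are still pale at five minutes and need about an hour. Yours, however, will be vortexed. Such trichomes take up this dye quickly, probably because the agitation injures them.

So go ahead as written. Mix 20 µL of suspension with 20 µL of dye, mount in aqueous liquid after five minutes, and expect most trichomes to be evenly pink-purple or speckled.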